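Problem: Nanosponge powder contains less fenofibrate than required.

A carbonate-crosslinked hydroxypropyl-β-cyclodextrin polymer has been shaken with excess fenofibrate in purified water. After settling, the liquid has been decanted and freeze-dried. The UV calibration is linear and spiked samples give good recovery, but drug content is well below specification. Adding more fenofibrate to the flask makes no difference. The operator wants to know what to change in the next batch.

The customary aqueous route relies on water pushing drug into cyclodextrin cavities, but it leaves almost all the fenofibrate undissolved. Extra powder cannot enrich a saturated solution, and decanting leaves loaded polymer behind.

Remedy: Load from a concentrated solution in absolute ethanol and retain the solid. An order-of-magnitude improvement is possible, apparently because drug availability outweighs the weaker binding.

Verify that the drug dissolves fully and the polymer remains a filterable solid. Combine drug at 10 mg/mL with carrier at 5 mg/mL, and stir in darkness for 48 hours at room temperature. Collect by filtration and allow about three days of drying at 25 °C.

Verification: Extract 20 mg in 10 mL of ethyl acetate, sonicating for one hour and stirring overnight. From the UV result, express drug as a percentage of carrier mass. Surface crystals or a release burst suggest deposited drug, as do infrared and solid-state NMR spectra resembling a physical mixture.

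Limits: This remedy has not been widely tested. Screen water and 50% ethanol too, filtering every sample, and adopt whichever loads best.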